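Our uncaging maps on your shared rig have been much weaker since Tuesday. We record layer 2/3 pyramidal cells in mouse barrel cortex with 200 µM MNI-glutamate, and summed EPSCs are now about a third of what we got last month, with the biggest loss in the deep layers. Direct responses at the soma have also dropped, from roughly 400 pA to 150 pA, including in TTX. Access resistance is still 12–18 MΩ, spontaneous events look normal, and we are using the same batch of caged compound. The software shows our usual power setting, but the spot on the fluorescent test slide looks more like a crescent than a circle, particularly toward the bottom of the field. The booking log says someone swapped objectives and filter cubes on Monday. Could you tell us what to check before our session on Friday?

The likeliest cause is that the UV beam is being clipped after Monday's swap. A crescent that worsens toward one edge suggests an obstruction, and smaller direct responses in TTX fit reduced light delivery. The software setting does not tell you what reaches the slice.

Wearing UV eye protection and using low power for inspection, check these in order:

1. Confirm that the original uncaging cube is installed, correctly oriented and fully seated, with the turret and any sliders clicked into position. A partly engaged cube is my best bet.
2. Check that the usual objective is back, clean and screwed home. A similar one may transmit much less UV or have a smaller back aperture.
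3. If the crescent persists, ask the rig manager to check for a closed iris or bumped mirror and recentre the beam on the back aperture. Leave mirrors alone until the first two checks are done.

After each change, inspect the spot and measure power under the objective at the centre and four corners. You want a round spot and your previous power, ideally uniform within about 10%. Avoid turning up the laser, which would leave the deep layers understimulated.

Before Friday, recheck spot registration against the camera and confirm a somatic response near 400 pA. Flag all maps since Monday for exclusion.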